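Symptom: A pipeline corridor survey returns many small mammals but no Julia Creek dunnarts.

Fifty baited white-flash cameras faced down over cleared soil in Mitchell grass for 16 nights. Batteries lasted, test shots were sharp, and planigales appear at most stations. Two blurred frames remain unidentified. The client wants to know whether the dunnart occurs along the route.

Likely cause: The survey may have been too insensitive to tell. This setup can photograph planigales readily while detecting resident dunnarts about a tenth as often as box traps do. Avoidance of the flash or bare soil is possible but untested.

Diagnosis: Obtain p, the independent dunnart events per working camera-night, from the same setup on occupied ground. Separate events by ten-minute gaps. The chance of any detection in n nights is P = 1 − (1 − p)^n. With a rough p of 0.0005, these 800 nights would miss residents two times in three. Recalculate using Poisson limits on the reference count, and with doubtful images included. Groups have had mixed results, so verify the rate locally.

Remedy: Report the survey as inconclusive, state P, and claim neither absence nor scarcity. Set 100 Elliott traps 50 m apart, baited with peanut butter and bacon, for seven nights in the cool, dry season. Repeat across sites and sessions, since one session can fail.

Exception: If plague rats fill the traps, cameras may do better. That evidence is thin, so log how many traps stay available.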